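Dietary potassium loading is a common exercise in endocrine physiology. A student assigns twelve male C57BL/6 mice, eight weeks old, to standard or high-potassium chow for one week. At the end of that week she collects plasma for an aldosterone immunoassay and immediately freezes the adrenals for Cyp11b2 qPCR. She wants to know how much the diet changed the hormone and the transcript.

An ordinary comparison of two independent groups answers her question. The use of males becomes a concern when potassium is applied to isolated mouse adrenal fragments. There, a 90-minute step from 3 to 5 mM roughly doubles Cyp11b2 mRNA in female tissue, while limited evidence indicates no detectable rise in male tissue. This student delivered potassium to living animals, and intact mice of both sexes raise aldosterone on a high-potassium diet. Her males are suitable.

For each mouse, average the technical replicates and subtract the Ct of a stable reference gene from the Cyp11b2 Ct to obtain ΔCt. Subtract the mean ΔCt on standard chow from the mean on high-potassium chow to obtain ΔΔCt, and report 2^(−ΔΔCt) as the fold change. Compare the individual ΔCt values with Welch's t test, counting each animal once.

Compare plasma aldosterone in the same way, taking logarithms if the spread grows with the mean. Give confidence intervals for both effects, and describe them as the response of male mice to a week of potassium loading.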